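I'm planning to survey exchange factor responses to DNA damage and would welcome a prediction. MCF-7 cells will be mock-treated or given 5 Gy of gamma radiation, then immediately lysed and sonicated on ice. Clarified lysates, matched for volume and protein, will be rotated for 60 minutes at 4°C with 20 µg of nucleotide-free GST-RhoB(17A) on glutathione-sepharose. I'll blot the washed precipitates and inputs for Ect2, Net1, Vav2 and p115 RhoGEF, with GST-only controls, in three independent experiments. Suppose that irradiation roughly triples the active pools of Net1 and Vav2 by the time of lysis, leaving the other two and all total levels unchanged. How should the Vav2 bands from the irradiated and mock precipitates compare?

Nucleotide-free RhoB(17A) mimics the intermediate that exchange factors bind most tightly, so it captures those with an accessible catalytic domain. Vav2 can act on RhoB, and its activation by tyrosine phosphorylation exposes that domain. A larger active pool should therefore give a stronger precipitate band.

If the bands came out equal despite matched inputs and clean GST controls, the first suspect would be loss of activation after lysis. Tyrosine phosphatases could return Vav2 to its inhibited state during the hour of rotation without changing its total level, and a Net1 response would not exclude this because Net1 is regulated differently. Erasing a threefold difference would, however, require enough dephosphorylation to bring both samples close to background, since equal fractional losses preserve the ratio. That is unlikely in cold lysate with the usual phosphatase inhibitors. The buffer is not specified, so it should include fresh orthovanadate.

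The other unseen step is capture, since saturated bait could flatten the difference or let the extra active Net1 displace Vav2. However, 20 µg of a fusion protein of about 48 kDa is roughly 400 pmol, whereas the active exchange factors in a typical lysate probably amount to a few picomoles or less. Even if only a tenth of the bait were properly folded, it should remain in excess. Capture need not be complete, provided that the same fraction is recovered from each sample.

The Vav2 band should be clearly stronger in the irradiated precipitate, at roughly three times the mock signal, or somewhat less if inactive Vav2 contributes background binding. Vav2 inputs should match, and the GST-only lanes should be essentially blank. Net1 should rise similarly, with Ect2 and p115 RhoGEF unchanged.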